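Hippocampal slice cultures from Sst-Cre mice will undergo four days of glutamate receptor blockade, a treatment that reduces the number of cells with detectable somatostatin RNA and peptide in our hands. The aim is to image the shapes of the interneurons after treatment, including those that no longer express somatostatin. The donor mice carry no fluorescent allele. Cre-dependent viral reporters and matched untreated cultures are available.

Accessibility will be judged by Cre immunostaining, because recently silenced neurons may keep Cre despite testing negative for somatostatin. On the day of transduction, sister slices from both conditions will be stained for Cre with somatostatin peptide or RNA. We will compute the percentage of Cre-positive cells lacking somatostatin. An increase under blockade, with Cre totals preserved, will trigger prompt application of a Cre-dependent herpes simplex reporter. All fluorescent neurons will be imaged three days later. Retention is unproven in this preparation, so if Cre has disappeared, we will transduce before blockade.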